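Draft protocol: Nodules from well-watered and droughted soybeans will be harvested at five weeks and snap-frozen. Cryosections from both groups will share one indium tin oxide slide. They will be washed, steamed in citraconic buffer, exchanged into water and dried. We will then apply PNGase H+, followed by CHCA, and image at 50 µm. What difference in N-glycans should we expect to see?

Comments: The draft puts unanchored molecules through several liquids before measuring them. Such treatment can remove a target, and drying can leave what remains out of reach. When that affects both arms of a comparison, real differences disappear along with the signal.

Both groups here may come out blank, hiding any effect of drought. Frozen nodule sections can yield no N-glycans, probably through glycoprotein loss or poor access. The water exchange adds a separate problem, since it suits PNGase F, whereas PNGase H+ works best near pH 2.6.

Default to fixed, paraffin-embedded tissue, which can give about 20–30 compositions. Experience with frozen sections varies between labs, so the revision includes a check.

1. Fix intact nodules, snap-frozen if convenient, in 10% formalin for 24 hours. Rinse in cold running water for 30 minutes.
2. Dehydrate, clear in xylene and embed in paraffin. Cut 7 µm sections, keeping both groups on one slide.
3. Dewax, rehydrate and steam for 30 minutes in citraconic buffer near pH 3.
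4. Dry directly in a desiccator, omitting the water exchange.
5. Digest for two hours at 37°C in a humid chamber.
6. Pilot one fixed and one frozen section, looking for xylosylated and core-fucosylated glycans, before committing the drought samples.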